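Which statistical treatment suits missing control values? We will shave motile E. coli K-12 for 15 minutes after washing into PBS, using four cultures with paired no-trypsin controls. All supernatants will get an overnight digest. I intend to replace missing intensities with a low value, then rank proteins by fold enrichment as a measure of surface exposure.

Best answer. Your ranking assumes that adding enzyme changes only the signal you care about. If it also changes how other material is released or recovered, that material scores too, and filling blanks with small numbers can send it to the top.

In Salmonella, soluble exported FlgM can be detected only in shaved samples, even with digested controls, and nobody knows why. E. coli has similar export machinery, so I would suspect the same, though that is an inference. Your highest "exposure" scores could belong to secreted proteins, with ratios set by your chosen filler.

No imputation makes trypsin-only detection evidence enough of surface location. Annotate proteins as anchored, secreted or cytoplasmic first, and see whether FlgM follows this pattern in your pairs. Compare it with ribosomal proteins and elongation factor Tu to assess lysis. Rank anchored proteins separately. For trypsin-only secreted ones, give detection counts per culture and describe protease-dependent recovery, without a fold change.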